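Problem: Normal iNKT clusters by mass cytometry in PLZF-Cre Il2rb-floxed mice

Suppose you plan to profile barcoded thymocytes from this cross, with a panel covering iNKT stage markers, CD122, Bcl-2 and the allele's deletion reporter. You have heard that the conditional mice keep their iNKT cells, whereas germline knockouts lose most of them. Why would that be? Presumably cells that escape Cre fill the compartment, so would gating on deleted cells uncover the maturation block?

Expect no block in that gate. Deleted and undeleted cells have the same stage distribution, so escape cannot be the whole explanation. Deletion is rare at stage 0, climbs through stages 1 to 3, and misses some mature cells. Deleted mature cells have much less CD122 and Bcl-2 but retain some surface receptor. Numbers and subsets stay normal, whichever instrument reads them.

Late deletion and leftover receptor are the likely reasons. Germline mutants also lack mature regulatory T cells, so part of their defect may come from outside the iNKT lineage.

Gate stages 0 to 3 without using CD122, then split each by reporter status. Include Cre-negative littermates and a metal-minus-one control. Using untransformed CD122 intensities, calculate (deleted − background) / (control at that stage − background) wherever controls express it.

Report the normal clusters as tolerance of that measured reduction. To ask whether iNKT cells themselves require CD122, try CD4-Cre with the same protein measurements, or mixed knockout and wild-type marrow chimeras.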